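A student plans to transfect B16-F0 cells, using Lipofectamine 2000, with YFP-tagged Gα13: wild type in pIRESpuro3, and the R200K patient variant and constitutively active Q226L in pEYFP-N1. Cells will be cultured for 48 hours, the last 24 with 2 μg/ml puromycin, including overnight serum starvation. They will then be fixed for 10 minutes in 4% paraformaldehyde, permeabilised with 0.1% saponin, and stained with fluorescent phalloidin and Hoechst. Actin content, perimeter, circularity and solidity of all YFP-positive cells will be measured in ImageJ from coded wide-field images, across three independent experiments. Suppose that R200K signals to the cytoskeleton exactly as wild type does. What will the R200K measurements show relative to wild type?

Let's follow a transfected cell in each dish. For the first day, both recover from Lipofectamine and make YFP-tagged Gα13. The wild-type cell also makes puromycin acetyltransferase from pIRESpuro3. The R200K cell carries pEYFP-N1, whose marker confers G418 resistance and gives no protection against puromycin.

Now we add the drug. The wild-type cell inactivates it and carries on. The R200K cell starts releasing truncated proteins within minutes, accumulates damage over hours, and then loses its serum overnight. We are using a typical killing concentration for B16 cells, so by 24 hours many will be retracting, rounding or detaching. Some will probably remain attached, and because the YFP made on the first day persists, we will measure them.

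Could mutant expression itself be toxic? With R200K signalling like wild type, we have little reason to expect much of that, whereas puromycin hits every cell in that dish. Q226L is equally unprotected, so its rounding would look like a successful positive control.

We should therefore expect fewer R200K cells, with smaller perimeters and higher circularity and solidity than wild type. Phalloidin may look brighter per unit area as cells contract, although total F-actin could fall. This would mimic a gain of function despite identical signalling. The student should put all three constructs in the same backbone, or at least omit puromycin throughout and compare viable cells with similar YFP intensity.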